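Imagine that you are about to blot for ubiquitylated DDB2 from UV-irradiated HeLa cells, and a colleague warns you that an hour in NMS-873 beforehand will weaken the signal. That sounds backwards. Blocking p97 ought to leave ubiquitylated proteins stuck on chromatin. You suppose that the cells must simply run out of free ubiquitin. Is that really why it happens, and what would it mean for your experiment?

Your colleague is right about the effect. An hour in 10 µM NMS-873 strongly suppresses the ubiquitylation of DDB2 after UV, and so does an hour in 50 µM MG132. You are right that NMS-873 leaves more DDB2 sitting at lesions. But it does so while overall DDB2 ubiquitylation falls, so the protein's location cannot tell you how modified it is.

Your explanation is a likely one, though it hasn't been proved. Conjugates could pile up during that hour and drain the free pool before the lamp comes on. Alternatively, the drugs might impair the ligase, CRL4-DDB2. Does it help to know that NMS-873 also reduces XPC ubiquitylation? It doesn't, because XPC uses the same ligase. To separate the ideas, measure free ubiquitin and look at a substrate of another ligase. A shrunken pool and a loss on both substrates would favor depletion. A normal pool and an unaffected second substrate would point toward CRL4-DDB2.

Fortunately, you can get a good blot without settling this. What matters most is to start without either drug. Give the cells 30 J/m² UV-C, wait 15 minutes, and lyse them under denaturing conditions in 1% SDS. Dilute the detergent, digest with 0.25 U/µL Benzonase, and immunoprecipitate DDB2. Then probe for both ubiquitin and DDB2.

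Now, not every lab gets the same result with these inhibitors, so find out what happens in your HeLa cells before you rely on one. You need four dishes: solvent with and without UV, and drug with and without UV. In each lane, divide the ubiquitin signal by the DDB2 you recovered. Divide again by the ratio for the unirradiated solvent dish, and ask how much UV adds in each pair. If it adds as much or more with the drug, you can keep that pretreatment. If it adds less, measure ubiquitylation in cells that never saw the drug.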